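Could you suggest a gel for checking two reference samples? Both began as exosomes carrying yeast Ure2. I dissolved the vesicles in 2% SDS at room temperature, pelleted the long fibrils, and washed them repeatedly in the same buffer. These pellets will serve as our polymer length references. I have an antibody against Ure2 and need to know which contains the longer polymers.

Use semi-denaturing agarose electrophoresis, or SDD-AGE. It can mislead when you compare whole exosome cargo, because it loses detergent-sensitive assemblies and separates small oligomers poorly. That comparison calls for mild cross-linking before lysis. Your references, however, are long fibrils already washed in SDS. Everything you want to compare survives the detergent and is of a size that agarose separates well.

Resuspend each pellet gently, without sonication, which would shorten the fibrils. Boil a small aliquot of each in sample buffer and immunoblot it to match Ure2 loading. Incubate the remaining material in sample buffer containing 2% SDS for about ten minutes at room temperature. Run the samples side by side on 1.5% agarose containing 0.1% SDS, transfer, and probe for Ure2.

The smear centered nearer the wells contains the longer polymers. Use unsaturated exposures, confirm the order on a repeat gel, and report it as a relative ranking. There is no reason to add glutaraldehyde, since cross-linked fibrils would simply sit unresolved at the top of a polyacrylamide gel.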